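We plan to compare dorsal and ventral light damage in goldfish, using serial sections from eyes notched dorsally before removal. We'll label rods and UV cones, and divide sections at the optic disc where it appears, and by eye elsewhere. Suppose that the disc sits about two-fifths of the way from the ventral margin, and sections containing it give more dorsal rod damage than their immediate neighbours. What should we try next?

Flipped sections would be the common guess, but your notch fixes orientation. Notice instead that the result would change just where the dividing rule changes. A prominent landmark and an estimated middle are different places, and anything between them switches category although the tissue is the same.

With the disc at two-fifths, a tenth of the arc is ventral tissue scored as dorsal. In zebrafish, the corresponding stretch can hold enough of the rod lesion to reverse the comparison. I suspect that here, though goldfish lesions need mapping before anyone can say.

Use the measured midpoint of the retinal arc in every section, whether or not it contains the disc. Trace the whole arc, halve it, and mark rod and UV cone borders separately, using a fixed rod threshold such as at least 50% rhodopsin loss against matching unlesioned retina. Give each subtype's extent on either side as a percentage of the half-arc. If the disc explains the mismatch, neighbouring sections should then agree.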